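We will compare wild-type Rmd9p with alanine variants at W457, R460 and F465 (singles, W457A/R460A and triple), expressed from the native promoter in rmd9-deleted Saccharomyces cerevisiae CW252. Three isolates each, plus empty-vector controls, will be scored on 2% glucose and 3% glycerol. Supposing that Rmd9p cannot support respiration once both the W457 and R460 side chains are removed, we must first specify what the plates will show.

Yeast can ferment glucose without a working respiratory chain, whereas growth on glycerol requires respiration and hence the mitochondrial gene expression that Rmd9p supports. Glucose plates therefore confirm that viable cells were plated, and glycerol plates report whether each allele complements the deletion.

The substitutions could lower the amount of Rmd9p as well as impair its activity. Either route would leave cells unable to grow on glycerol, so this does not alter the prediction. Abundance would matter only for a later claim about why these side chains are needed.

All strains should grow on glucose, although those that cannot respire may form smaller colonies. On glycerol, the wild-type construct should support growth and the empty vector should not. All three isolates of W457A/R460A should fail on glycerol like the empty vector, as should the triple variant, which lacks the same two side chains. The supposition does not fix the behaviour of the single variants. If W457A and R460A each grow, either side chain suffices in the absence of the other, while F465A tests that residue separately.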